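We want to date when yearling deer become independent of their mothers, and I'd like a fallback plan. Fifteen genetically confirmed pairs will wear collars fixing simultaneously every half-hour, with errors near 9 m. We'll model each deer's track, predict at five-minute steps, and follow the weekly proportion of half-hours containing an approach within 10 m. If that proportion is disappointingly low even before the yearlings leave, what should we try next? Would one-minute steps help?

Most people would first wonder whether you had matched yearlings to the wrong mothers, but your genotyping settles that.

My concern is that a relationship is being read from two fits, neither of which uses any information about the other. Each fit treats part of the recorded position as noise and removes it. Where the allowed gap is about the size of that noise, the two corrections can push a close pair outside it. Sampling the same curves more densely then tends to return the same excessive gap.

A doe and her yearling are especially exposed, because they begin with so many contacts. Interpolation can erase contacts between companions, probably in this way, although it is good at finding meetings between animals that are usually apart. Your early association could look too weak, and you might date independence too soon or miss the transition. One-minute steps may recover little, even with any close minute counting.

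Go back to the raw fixes first. For each mother and yearling, plot the raw weekly proportion alongside the interpolated one, and count the half-hours gained and lost, since the lost ones may be the majority. At each recorded contact, check the predicted gap and compare each deer's displacement from its fix with your 10 m limit. Then see whether the dates hold at 5 and 15 m and under other model fits.

A joint model of the two animals is worth considering, but it is untested as a cure for this. For any pair whose observed contacts are being removed, report the raw curve and its independence date together with the interpolated version.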